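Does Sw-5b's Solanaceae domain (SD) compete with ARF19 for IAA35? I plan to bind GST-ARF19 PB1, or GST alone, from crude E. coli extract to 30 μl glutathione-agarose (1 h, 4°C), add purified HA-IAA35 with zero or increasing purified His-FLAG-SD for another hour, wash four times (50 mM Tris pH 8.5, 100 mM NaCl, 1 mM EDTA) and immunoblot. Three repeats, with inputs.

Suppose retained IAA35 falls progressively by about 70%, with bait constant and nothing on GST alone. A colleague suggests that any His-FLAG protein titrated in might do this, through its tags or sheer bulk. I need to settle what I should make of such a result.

I start by asking what the tags or bulk would physically have to do. To remove 70% of retained IAA35, they would need to occupy most of the relevant binding surfaces or substantially change the solution. His and FLAG are short peptides with no expected affinity for glutathione, GST or HA, and these beads carry neither metal nor anti-FLAG antibody. PB1 domains do pair through charged faces, and FLAG is acidic, but a flexible peptide is a poor substitute for a folded, complementary surface. At the micromolar concentrations usual in pull-downs, crowding is negligible, and it would tend to favour association anyway.

Could extra protein simply block sticky sites on the beads? That would require most of the IAA35 signal to be nonspecific, yet GST alone retains none. Constant bait also tells me that SD isn't stripping ARF19 from the resin.

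I also consider whether the SD preparation could degrade IAA35 or bring in enough salt to weaken binding. Losing that much prey in an hour at 4°C, with purified SD and an unharmed bait, seems unlikely. Intact IAA35 in inputs sampled after incubation would settle it, and making up each reaction with SD storage buffer keeps the salt equal.

I would therefore read the result as good evidence that SD interferes with IAA35 binding to ARF19 PB1 in vitro, as competition predicts. My colleague's explanation is improbable. An unrelated His-FLAG protein at the highest molar dose would be an easy way to answer it, and I expect it to leave retention essentially unchanged. The result doesn't by itself tell me which partner SD binds, although probing the beads for FLAG would help: its absence would fit SD holding IAA35 in solution. Whether full-length Sw-5b does this in plants remains a separate question.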